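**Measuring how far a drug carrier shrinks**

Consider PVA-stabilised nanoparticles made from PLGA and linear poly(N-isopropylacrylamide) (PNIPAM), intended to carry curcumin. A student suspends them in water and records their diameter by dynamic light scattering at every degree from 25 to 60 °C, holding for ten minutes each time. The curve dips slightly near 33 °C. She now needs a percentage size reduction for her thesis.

Heat a fresh aliquot straight from 25 to 60 °C at 10 °C/min or faster, measuring before and about 30 seconds after heating. The hot size of uncrosslinked PNIPAM particles depends on how quickly they cross the transition. Slow steps can conceal nearly all the shrinkage, and longer holds in water do not recover it. Report 100×(1 − hot diameter/cold diameter) with the achieved rate, medium and time since heating. Use the stepped run only to locate the transition. In saline or phosphate-buffered saline, read promptly, since aggregation can continue for hours.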